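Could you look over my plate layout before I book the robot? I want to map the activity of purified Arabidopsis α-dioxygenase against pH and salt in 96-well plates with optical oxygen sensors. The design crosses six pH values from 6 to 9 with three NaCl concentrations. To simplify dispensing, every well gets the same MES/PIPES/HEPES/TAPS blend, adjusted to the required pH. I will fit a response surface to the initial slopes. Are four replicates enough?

Each well's slope reflects the enzyme's response to pH and salt together with its response to the buffer molecules. PIPES and HEPES can inhibit α-dioxygenases, and your blend puts them in every well. Inhibition may change with protonation, bending the surface in a way that neither replication nor normalization removes. MES and TAPS are unvalidated relatives.

Spend the first plate on buffers.

1. Dispense separate 0.1 M buffers, titrated at the reader's temperature: acetate at pH 6, Tris–HCl at 7–9 and glycine–NaOH at 9–10. Keep substrate and detergent constant.
2. Include both Tris and glycine at pH 9. A difference there is a buffer effect, so keep those series separate.
3. Place your blend beside the single buffers at matched pH and ionic strength. Few homologues have been examined, so this check matters. Keep the blend only if rates agree throughout.
4. Measure pH before and after, especially in acetate at 6 and Tris at 7, which buffer weakly. Neither holds 6.5 well.

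Then use that plate's scatter to choose the replication, and run the salt grid in the accepted buffers.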